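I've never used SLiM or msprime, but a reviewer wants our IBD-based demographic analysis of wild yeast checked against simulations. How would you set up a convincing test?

I'd simulate known histories with yeast biology, run them through your exact pipeline, and show that it distinguishes your claimed history from the alternatives. Start with msprime, which is easier to learn and probably sufficient.

Simulate constant size, your inferred history, and constant size with population structure and your uneven sampling. Match your sample size and chromosome lengths. For S. cerevisiae, reasonable starting values are 0.35 cM/kb per meiosis and 2e-10 mutations per base per division.

Rare outcrossing matters most. Counting generations as cell divisions, multiply the meiotic recombination rate by the fraction involving outcrossed sex, trying 0.001, 0.0001 and 0.00001. Sample one haplotype per homozygous isolate, and keep time units consistent throughout. Use SLiM if the reviewer wants explicit cloning, selfing or selection.

Debug on one chromosome, then run 50 to 100 genome replicates per scenario. Export VCFs, add realistic errors and missingness, and call IBD as usual. Comparing those calls with the true segments from tskit's ibd_segments separates detection errors from inference errors, but set a minimum span to keep memory manageable.

Check that simulated diversity and LD decay resemble yours, then plot the recovered curves against the truth. Report how often your key feature appears when present and when absent, defining success beforehand. If structure alone reproduces it, soften the claim.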